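Four small clock neurons on each side of a fly's brain contain the peptide sNPF, yet a genetic driver named after it rarely labels any of them. Possibly it carries only part of the gene's regulation. Anyone budgeting dissections from the peptide map would prepare far too few brains.

I also read about GAL80, a repressor used to take selected fly neurons out of an experiment. Some keep expressing the transgene, probably from having too little repressor, and can still drive the behaviour. What I take from both is that expected coverage makes a poor substitute for counting identified cells.

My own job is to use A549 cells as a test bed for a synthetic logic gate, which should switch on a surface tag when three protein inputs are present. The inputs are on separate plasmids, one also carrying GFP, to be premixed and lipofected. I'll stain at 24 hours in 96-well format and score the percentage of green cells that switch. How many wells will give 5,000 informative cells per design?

I can't count wells until I know that the cells I call informative received the whole treatment. Those that didn't will behave as before and make it seem ineffective. Counting green cells would be my version of using the peptide map, and cells without an input would be my unrepressed neurons. Even a perfect circuit would look unreliable, and replicates would only repeat the bias.

The resemblance gives me no mechanism, and none is known. But in A549 lipofection, only about half of expressing cells detectably express all three plasmids, and extra DNA doesn't help. Each input therefore gets its own reporter, with thresholds from transfections lacking that plasmid. I'll score switching only in triple positives. If 30% of cells express anything, about 15% will qualify, so I need roughly 35,000 live singlets per design. I'll set the well count from a three-colour pilot.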